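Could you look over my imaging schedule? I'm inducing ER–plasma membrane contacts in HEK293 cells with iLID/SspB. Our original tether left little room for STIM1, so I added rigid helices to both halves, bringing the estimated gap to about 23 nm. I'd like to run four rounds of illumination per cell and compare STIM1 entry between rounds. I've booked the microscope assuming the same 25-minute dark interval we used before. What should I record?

Your dark interval was chosen for a shorter tether. The helices that admit STIM1 also make contacts assemble sooner, spread into larger islands, dissolve more slowly and level off further above baseline. Keeping the same dimerizer does not preserve recovery, so round two may begin on contacts left from round one.

Start with a single pulse on each construct, at matched expression and light dose. Follow recovery well past 25 minutes using a wavelength that does not activate iLID. Segment the plasma membrane partner and fit its contact area fraction to A(t) = P + (A_peak − P)exp(−k_off·t), with P unconstrained. Calculate the half-time, ln2/k_off, and the residual, (P − A₀)/(A_peak − A₀), where A₀ is the prestimulus area fraction.

Repeat illumination only after verifying a return to A₀. A raised plateau may not be permanent, but if it outlasts your session, use one pulse per cell or try an intermediate spacer. Check that spacer's access with STIM1 itself, because MAPPER also labels gaps that largely exclude STIM1.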